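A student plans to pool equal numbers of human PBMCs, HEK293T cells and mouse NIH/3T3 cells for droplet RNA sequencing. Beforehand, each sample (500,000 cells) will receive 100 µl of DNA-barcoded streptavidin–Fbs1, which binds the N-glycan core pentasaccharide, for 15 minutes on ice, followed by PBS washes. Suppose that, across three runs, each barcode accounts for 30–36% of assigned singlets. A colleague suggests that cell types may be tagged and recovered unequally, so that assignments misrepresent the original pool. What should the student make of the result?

The obvious reading is that the three samples were tagged and recovered about equally well. An equal pool should give 33.3% per barcode, and every value lies within roughly three percentage points of that, in three runs.

The colleague's concern is reasonable in principle. PBMCs are much smaller than the two cell lines, so they may carry fewer tags and yield less RNA, and cell types can differ in their losses during handling. For this to distort the pool, however, one type would have to drop out substantially more often than the others, and that would show in the shares. If PBMCs were recovered and assigned half as efficiently, they would make up 20% of singlets, against 40% for each line. Even a relative loss of a quarter would bring them down to about 27%. Neither fits the result. A large tagging bias could be hidden only if an opposite recovery bias happened to cancel it in every run, and nothing suggests that.

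Similar assignment rates are also what the chemistry predicts. The N-glycan core is common to human and mouse cells, and a cell needs only enough barcode to stand clear of background, so differences in tag number need not change its assignment.

The straightforward reading holds. The assignments represent the original pool well, and the remaining spread is small enough to come from ordinary counting, pipetting and sampling error.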